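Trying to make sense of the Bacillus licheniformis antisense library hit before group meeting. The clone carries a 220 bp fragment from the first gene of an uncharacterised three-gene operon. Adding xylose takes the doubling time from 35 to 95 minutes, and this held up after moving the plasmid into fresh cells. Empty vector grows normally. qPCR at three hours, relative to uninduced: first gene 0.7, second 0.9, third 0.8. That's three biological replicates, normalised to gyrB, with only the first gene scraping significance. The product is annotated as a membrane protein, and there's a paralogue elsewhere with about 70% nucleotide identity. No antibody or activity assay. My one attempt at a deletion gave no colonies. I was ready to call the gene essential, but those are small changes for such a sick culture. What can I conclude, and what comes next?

You can conclude that inducing this insert slows growth, but not yet that the gene is essential. One failed deletion says little in a species this hard to transform.

My best bet is real knockdown that qPCR underestimates. Antisense can block translation without destroying the mRNA, and primers within the 220 bp fragment would also count the antisense itself. It can also deplete just the region it binds, which distant primers would miss. Alternatively, the insert may produce a toxic RNA or peptide, or silence the paralogue too.

Before group meeting, confirm the insert's orientation, map your primers, and align the fragment with the paralogue, looking for long identical stretches. Then rerun your cDNA with one primer well inside the fragment and one outside, which measures the targeted site without amplifying the antisense. Local loss doesn't occur everywhere, so check against a downstream pair. Include a pair specific to the paralogue.

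The key experiment is rescue with the first gene, recoded across the targeted region and given a different ribosome binding site. Express it modestly, since excess membrane protein can be toxic. Restored growth in xylose ties the defect to that gene's function. If that fails, try the whole operon and a second, nonoverlapping antisense fragment.

To test essentiality, delete the gene in frame with an inducible copy present, then withdraw the inducer. CRISPRi is a fallback, though it also silences downstream genes.

For now, your slide can say "reproducible, inducible growth defect; candidate essential gene, target validation pending."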